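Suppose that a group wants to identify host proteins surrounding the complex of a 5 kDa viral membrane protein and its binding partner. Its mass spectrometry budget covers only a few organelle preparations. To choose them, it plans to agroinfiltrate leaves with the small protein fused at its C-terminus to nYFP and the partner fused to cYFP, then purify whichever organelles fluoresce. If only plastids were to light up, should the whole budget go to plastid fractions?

The telling detail is that a very small membrane protein is represented by just one fusion. The purification decision depends on what that fusion can show.

An organelle fluoresces when both tagged partners are present there and their fragments assemble in detectable amounts. An image therefore records the sites of a particular pair of constructs at a particular dose. To read it as a complete list, one must assume that other constructs would add nothing.

For the 5 kDa protein P3a, that assumption fails. Its complex with P17 marks plastids alone when its C-terminus holds nYFP, and marks mitochondria too when it holds cYFP. The group's protein might do likewise, and bright plastids would give no warning. The first and largest requirement follows: image both reciprocal pairings in parallel.

Those pairings still share a tagged terminus. P3a dimers associate with the endoplasmic reticulum under C-terminal tagging and with mitochondria under N-terminal tagging, so the end must vary too. Two fragments at two ends make four configurations. Two full-length fluorescent fusions, one at each end, show where the small protein goes alone.

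Dose can also alter a fusion's pattern, so titrate the full-length constructs and, as a precaution, the split ones. A workable baseline for the latter is an equal mixture of strains totalling at most OD600 0.3, viewed live after three days. Use negative controls, mark each suspected organelle, and sample cells independently of overlap.

Now record the sites from each configuration separately, as sets A, B, C and D. The candidate list is their union, A ∪ B ∪ C ∪ D. A site belonging to only one set remains provisional, as the comparison cannot say which set matches the untagged complex.

The group should hold the budget until it has that list, and then divide its preparations among the candidates, including the provisional ones.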